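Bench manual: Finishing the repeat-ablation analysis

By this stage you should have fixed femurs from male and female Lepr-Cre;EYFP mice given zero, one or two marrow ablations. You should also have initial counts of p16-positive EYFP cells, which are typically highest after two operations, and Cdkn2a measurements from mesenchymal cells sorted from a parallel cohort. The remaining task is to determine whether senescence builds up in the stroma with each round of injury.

1. Separate adipocytes from stroma by staining p16 together with perilipin and LepR. EYFP records ancestry, so fat cells formed after injury carry it too, and they are the likeliest source of the signal after two ablations.
2. Trace every positive nucleus through a confocal stack. In one plane, the edge of a fat cell can mimic a stromal neighbor.
3. Tally total (N) and p16-positive (P) EYFP cells per marrow area under three headings: adipocyte, perilipin-negative LepR-positive stroma, and other. Keep one record per animal, so that mice are your replicates.
4. Calculate P/ΣP to locate the signal and P/N to measure its frequency within each type.
5. Compare N and P/N across injury groups within each sex, as females may gain more fat. Extra adipocytes with a steady P/N indicate altered composition. Stromal senescence requires, at minimum, a rising stromal P/N.
6. Present Cdkn2a separately, because the sorted mixture lacks most mature adipocytes and cannot identify stained cells.
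7. Repeat this breakdown for every group, since the expected pattern is not established beyond one repeated-injury model.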